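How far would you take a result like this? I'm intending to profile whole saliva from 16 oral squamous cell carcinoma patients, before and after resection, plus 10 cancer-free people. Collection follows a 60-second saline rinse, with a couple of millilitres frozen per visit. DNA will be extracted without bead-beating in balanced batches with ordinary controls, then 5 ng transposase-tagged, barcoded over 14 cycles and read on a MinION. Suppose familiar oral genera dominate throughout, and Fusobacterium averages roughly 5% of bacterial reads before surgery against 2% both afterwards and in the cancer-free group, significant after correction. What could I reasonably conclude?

Let's start with what we're counting: Fusobacterium's share of the bacterial DNA we extracted and amplified. Without a real difference, we'd expect similar shares in all three groups.

Could reagent DNA create the gap? It would have to supply several percent of bacterial reads, preferentially before surgery. Saliva is rich in bacteria even when human DNA dominates, our batches are balanced, and Fusobacterium is an oral resident rather than a typical reagent contaminant. With unremarkable blanks, we can dismiss that.

Skipping bead-beating under-recovers tough Gram-positive cells, so we may inflate Fusobacterium's percentage. That bias applies to every group, though, and is unlikely to create a 2.5-fold contrast.

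What else changes with resection? Antibiotics, dental extractions and altered hygiene could each lower Fusobacterium this much. The cancer-free comparison supports a preoperative elevation, although periodontal disease could contribute to it.

We can reasonably conclude that salivary Fusobacterium is relatively enriched in these patients before surgery and falls to about the cancer-free level afterwards. That fits a tumour-associated niche, especially if the drop recurs across patients and holds after considering antibiotics and dental status. We haven't shown greater absolute numbers, causation or diagnostic value. Quantitative PCR and an independent, dentally matched cohort would come next.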